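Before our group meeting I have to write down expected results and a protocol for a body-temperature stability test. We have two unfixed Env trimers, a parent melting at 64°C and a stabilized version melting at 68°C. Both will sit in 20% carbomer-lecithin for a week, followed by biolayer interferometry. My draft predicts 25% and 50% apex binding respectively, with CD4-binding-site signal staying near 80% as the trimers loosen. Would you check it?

Those predictions show substantial binding where you may well detect none, and a single reading at one week could leave you comparing two blanks. Carbomer-lecithin at 37°C can wipe out binding to even a thermostable unfixed trimer within three days. The CD4-binding site is lost along with the apex, which looks more like general degradation than loosening. Write "probably undetectable by day three" for both antibodies and both proteins. Half remaining after a week is what you might expect in saponin complexes.

Here is the protocol I would present:

1. Sample each mixture at 0, 2, 6, 12, 24, 48 and 72 hours, with saline controls. Any advantage of the stabilized version is most likely to show early. Run late samples at the lowest practical dilution, beside adjuvant alone.
2. Use a quaternary apex antibody, a CD4-binding-site antibody that binds monomer and trimer, and an open-form antibody. For each of the first two, retention is 100 × response at time t / untreated starting response, in the linear range. Plot the third as a raw response, and never normalize one to another.
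3. Run a native gel at each time. Look for smearing and loss of the trimer band, even if open-form binding stays flat.
4. If decay is too fast, change adjuvant or fix the protein. Start at 0.5 mg/mL with 5 mM glutaraldehyde for five minutes at room temperature, then quench with 50 mM glycine, pH 7.5. Deplete open forms by antibody affinity and repurify by size exclusion. Titrate the fixative against the panel, as apex binding can suffer.
5. Repeat with fixed and unfixed samples together for a week. Persistent binding by fixed protein also argues against the adjuvant merely interfering with the sensors.

Tell the group that these expectations come from a small number of trimers, that the mechanism is unknown, and that the test does not establish vaccine performance.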